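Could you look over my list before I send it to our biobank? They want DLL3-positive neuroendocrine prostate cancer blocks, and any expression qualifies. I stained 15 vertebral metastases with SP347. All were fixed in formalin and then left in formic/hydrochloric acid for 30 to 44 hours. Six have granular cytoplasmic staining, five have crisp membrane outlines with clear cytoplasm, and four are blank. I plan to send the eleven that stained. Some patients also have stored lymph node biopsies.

Take the five membranous-only blocks off the list and report them as "indeterminate, possible decalcification artefact", however many cells stain. Acid does more than destroy antigen. A day or two in that mixture can give negative cells membranous SP347 staining despite prior fixation, so even an any-expression rule can admit false positives.

Release the six with granular cytoplasmic staining, which is the typical genuine pattern, and note that their intensity may be understated. Do not relabel the five as negative, since acid may have erased true signal. The four blanks cannot exclude expression either.

To resolve these cases, stain fresh sections of undecalcified tumour, or tumour decalcified by a validated gentle process. The same lesion is best. The nodes are a fallback, although sites may differ. Restaining the bone blocks cannot undo the damage, and routine controls cannot reveal it.

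The evidence is limited to a little cell-line work and gives no false-positive rate in tissue. To check your process, put replicate negative, low-expressing and higher-expressing material through your actual acid times, and compare it with matched material given only 24 hours in neutral buffered formalin.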